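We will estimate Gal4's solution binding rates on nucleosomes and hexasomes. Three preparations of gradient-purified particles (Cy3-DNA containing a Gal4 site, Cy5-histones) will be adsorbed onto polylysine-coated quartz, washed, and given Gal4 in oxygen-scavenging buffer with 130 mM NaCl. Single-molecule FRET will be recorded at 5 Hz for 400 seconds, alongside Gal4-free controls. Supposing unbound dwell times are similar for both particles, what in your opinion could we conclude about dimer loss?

Let's follow a particle from the gradient to the dwell time. In solution, its DNA briefly unwraps, and Gal4 captures the exposed site. The binding rate therefore depends on how often that site is open, which is what dimer loss might change.

Now we put it on polylysine. The DNA is held around the histones largely by electrostatics, and we have offered it a dense, competing positive surface. That can pin wrapped DNA, trap unwrapped DNA, block the site or displace histones, turning some nucleosomes into hexasomes. Would this be large enough to matter? A few kT changes an opening equilibrium roughly tenfold or more, and contacts strong enough to survive washing can readily supply that. At 130 mM NaCl, these multivalent contacts persist.

Next we wash and select traces. Particles that have lost their labelled dimers drop out, and those pinned open or shut give no dwells. We are left timing a mobile subset whose behaviour may be set by the surface. Gal4-free controls reveal blinking and spontaneous fluctuations, but cannot show that Gal4 has normal access. Nor must the distortion cancel between particles, since hexasomes have more loose DNA to stick down.

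We also need to ask which hexasomes reach the final number. If the missing dimer was beside the Gal4 site, that DNA is already open and may give little FRET change. We would then mostly count particles retaining the nearby dimer, precisely those most likely to resemble nucleosomes.

Similar dwell times would therefore show only that the scorable, adsorbed particles behave similarly. We could not conclude that dimer loss leaves solution binding unchanged, and the rates would probably be surface-distorted. We should tether through a biotinylated DNA extension to streptavidin on PEG-passivated quartz, establish hexasome orientation, and check that occupancy versus Gal4 concentration matches a solution FRET titration before interpreting the rates.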